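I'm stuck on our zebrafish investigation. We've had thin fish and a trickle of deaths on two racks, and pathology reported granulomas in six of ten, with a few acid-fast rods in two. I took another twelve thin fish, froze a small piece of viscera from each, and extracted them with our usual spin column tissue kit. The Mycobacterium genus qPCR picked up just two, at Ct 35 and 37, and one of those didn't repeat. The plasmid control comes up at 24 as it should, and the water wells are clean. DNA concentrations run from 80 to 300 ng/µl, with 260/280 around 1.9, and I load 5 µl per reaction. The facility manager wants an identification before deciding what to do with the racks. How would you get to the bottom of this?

This is probably still mycobacteriosis, with too little bacterial DNA reaching the qPCR. I'd suspect poor lysis first, then excess host DNA or inhibition, then sampling that missed the granulomas. Your plasmid control tests none of these, and your DNA readings mostly measure fish.

Start with the extracts you have, because that takes an afternoon. You're loading 400 to 1,500 ng per reaction, enough to suppress a weak target. Run them neat, at 1:5 and at 1:10 in triplicate, with parallel wells spiked with plasmid. If the spike comes up more than about two cycles later than in water, you have inhibition, and I'd load around 100 to 200 ng.

If the spike behaves, concentrate on extraction, since ordinary tissue kits open mycobacteria poorly. Beat the tissue in lysis buffer with 0.1 mm zirconia beads for two or three 45 second bursts, cooling between them, then digest with proteinase K at 56 °C and use the column. Compare split homogenates with and without beating, and include known positive tissue or intact mycobacteria, plus an extraction blank.

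Meanwhile, send the blocks from the two acid-fast fish to a fish diagnostic laboratory for PCR and identification. They contain proven lesions, although fixation and acid decalcification can spoil the DNA. From new fish, take kidney, spleen, liver and any nodules, keeping half for mycobacterial culture at 28 to 30 °C for six to eight weeks. Ask for hsp65 or rpoB sequencing or species-specific PCR, because a genus result won't settle the decision. If those fish are negative, revisit the histology for Pseudoloma and Pseudocapillaria, which also cause wasting.

Tell the manager that M. marinum or M. haemophilum usually justifies clearing and disinfecting the racks, whereas M. chelonae is often managed by culling and better husbandry. Mention M. haemophilum to the laboratory, since it needs hemin or iron supplementation. Until then, stop fish movements, remove thin fish, dedicate nets and wear gloves, as these organisms can infect broken skin.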